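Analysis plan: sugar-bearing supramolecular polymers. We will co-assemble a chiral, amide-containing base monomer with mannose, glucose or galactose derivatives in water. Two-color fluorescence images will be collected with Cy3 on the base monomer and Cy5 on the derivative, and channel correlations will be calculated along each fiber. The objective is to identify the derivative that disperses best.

Simply sorting the correlations could mistake label bias for dispersion. In cationic peptide amphiphile fibers, interchanging Cy3 and Cy5 shifts the correlation's mean and distribution. Our polymers may or may not behave likewise, so we will image both assignments and compare their difference with variation among independent, side-by-side preparations.

Unlabeled samples will be tested for nonadditive circular dichroism and for hydrogen/deuterium exchange kinetics that converge relative to pure fibers, each suggesting mixing. Those results will set our qualitative ranking, with images reserved for identifying shared fibers, separate fibers and large blocks.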